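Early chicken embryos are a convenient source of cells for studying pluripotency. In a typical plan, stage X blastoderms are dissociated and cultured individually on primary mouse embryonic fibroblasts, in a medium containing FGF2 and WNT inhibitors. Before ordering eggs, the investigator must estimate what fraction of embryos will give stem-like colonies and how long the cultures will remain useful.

The detail that matters is that the fibroblasts are primary cells. On these feeders, most blastoderm cells differentiate and only about one embryo in ten yields colonies. Combining two WNT inhibitors does not overcome this. On the STO fibroblast line, most or all embryos yield colonies, although the basis of the advantage is unknown.

Derivation should therefore use mitomycin-inactivated STO on gelatin. Each area pellucida is seeded in one well of a 24-well plate, in avian knockout serum replacement medium supplemented with IWR-1 at 2 µM, XAV-939 at 2.5 µM and FGF2 at 4 ng/mL. Growth slows and differentiation begins after about six passages. Long-term work requires another medium, such as Buffalo rat liver-conditioned medium, which can sustain chicken cultures on STO.

These expectations apply to Rugao yellow embryos in the inhibitor medium. For another breed, species or medium, or to qualify a primary fibroblast batch, seed equal shares of pooled spare cells on both feeders at the same live feeder density. Score colonies two to three days later, and commit valuable embryos to a feeder that performs well.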